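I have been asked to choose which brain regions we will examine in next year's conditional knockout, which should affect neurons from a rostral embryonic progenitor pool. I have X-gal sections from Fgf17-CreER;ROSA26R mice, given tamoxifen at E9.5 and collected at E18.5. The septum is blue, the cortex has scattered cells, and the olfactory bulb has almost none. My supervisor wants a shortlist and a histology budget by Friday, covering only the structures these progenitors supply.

The septum goes on the list. Dropping the bulb is harder to justify, because a neuron turns blue only if its ancestor recombined and the reporter is still expressed. If either failed, I could exclude the very place where our phenotype lies.

Recombination is my first suspect, since ROSA26R labels most adult forebrain neurons with a suitable driver. I need to confirm that CreER is active before these progenitors make bulb neurons, and have any neomycin cassette removed from the driver because it can weaken labeling. A pulse marks cells roughly 12 to 48 hours later, so ours may have been late. In the related Fgf8 lineage, a day's delay can cost much of the cortical and bulb label. I will compare E8.5, E9.5 and E10.5.

Next comes the reporter. It appears to miss some neurons in Fgf17 and Fgf8 lineages even at E18.5, for unknown reasons. That evidence is qualitative and labs disagree, so I must test our own animals. I will cross the driver separately to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ, matching tamoxifen and section levels at E18.5. ROSA26R will locate the progenitors, which Tau misses. Bulb label seen only with Tau would point to a false negative.

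To choose cell types for the knockout, I will follow Tau animals to about six weeks and co-stain for subtypes. Double-positive cells over reporter-positive cells gives lineage composition. Double-positive cells over marker-positive cells gives the labeled share of each subtype, and the highest shares set a rough floor on recombination efficiency. Those scattered cortical cells could include most of a rare population. Any surprising label gets a no-tamoxifen control and Cre in situ hybridization.

Friday's budget will provisionally keep all three regions. Wherever sections are blank, I will write that no contribution was detected with this driver, pulse and reporter.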